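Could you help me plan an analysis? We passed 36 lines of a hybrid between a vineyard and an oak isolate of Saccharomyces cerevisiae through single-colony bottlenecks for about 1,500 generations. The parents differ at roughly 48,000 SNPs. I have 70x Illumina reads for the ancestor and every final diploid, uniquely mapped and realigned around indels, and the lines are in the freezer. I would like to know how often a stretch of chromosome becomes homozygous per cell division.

Base your rate on tracts supported by at least ten consecutive SNPs. Even with your depth and mapping, shorter runs, especially of two or three SNPs, can be diploid genotyping artifacts. Neighboring markers share reads and alignment errors, and across 48,000 sites, occasional mistakes can inflate a count of rare events.

1. Keep markers heterozygous in the ancestor and callable in all lines.
2. Find runs homozygous for one parent, checking depth for deletions and chromosome loss. Apply the cutoff before merging neighbors, and list shorter runs as unconfirmed.
3. Sporulate several frozen lines and sequence all four spores of one tetrad each. Real tracts segregate 4:0. A 2:2 or occasional 3:1 pattern means the diploid was still heterozygous.
4. For each SNP count, divide contradicted tracts by tested tracts. Adopt the smallest cutoff at and above which none fail. Ten rests on limited evidence, so this check matters.
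5. Apply that cutoff throughout, then divide accepted events by 36 × 1,500 divisions.

Show the rate at several cutoffs, and explain that it omits some real short conversions.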